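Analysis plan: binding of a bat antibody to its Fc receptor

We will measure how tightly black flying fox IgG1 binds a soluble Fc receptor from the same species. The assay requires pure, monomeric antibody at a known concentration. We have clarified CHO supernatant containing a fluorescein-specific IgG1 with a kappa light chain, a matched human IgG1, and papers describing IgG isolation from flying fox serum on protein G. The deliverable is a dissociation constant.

The constant depends on well-characterised antibody, so purification comes first. We will start with protein A, which binds recombinant black flying fox IgG1. Serum favours protein G, but it may contain several subclasses, whereas our construct has one. Protein G also typically requires harsher elution.

We will load the supernatant, wash with 25 mM Tris, 25 mM NaCl, pH 7.4, and elute with 100 mM sodium acetate, 150 mM NaCl, pH 3.0. Fractions will be neutralised promptly and exchanged into PBS.

Equal yield on the two resins is not established, so we will compare heavy chain in the load, flow-through and eluate. Substantial intact antibody escaping a column loaded below capacity will trigger a switch to protein G.

Material will enter the receptor titration once it shows reduced bands near 50 and 25 kDa, a size-exclusion peak matching human IgG1, and fluorescein binding detected with a secondary tested on this construct. A weaker ELISA signal than the human control will not alone disqualify it, because different secondaries could explain that.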